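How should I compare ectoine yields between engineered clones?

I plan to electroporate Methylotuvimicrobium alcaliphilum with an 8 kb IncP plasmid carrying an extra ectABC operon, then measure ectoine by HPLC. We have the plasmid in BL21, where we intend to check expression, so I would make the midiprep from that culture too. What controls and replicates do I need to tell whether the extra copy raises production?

You need several independent transformants and an empty-vector control, and the biggest threat to getting them is that BL21 midiprep.

This methanotroph is sensitive to where its DNA was made. A plasmid that produces colonies out of Dam⁺ Dcm⁺ TOP10F produces none out of Dcm⁻ C2523 or Dam⁻ Dcm⁻ GM272, presumably owing to the absent methylation. BL21 naturally lacks Dcm, so I would expect trouble from it too, although people rarely think of it as a methylation mutant. Switching to a dam dcm strain, the usual response to poor transformation, is no rescue. You can hope for only a few tens of colonies per microgram, so there is little room for loss.

Here is what I would do.

1. Transform the ectABC plasmid and the empty vector into TOP10F, and purify both from there. If you lack that strain, DH10B looks suitable on paper.
2. Harvest the methanotroph and wash it in autoclaved Milli-Q water.
3. Add 1 µg of plasmid and pulse at 1.8 kV in a 1 mm cuvette.
4. Give the cells 12 hours of recovery in growth medium, then plate all of them on selection. Treat a sample without DNA identically.
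5. Your plasmid and strain need not follow the same pattern, so if you still want to use BL21, test it. Run 1 µg from each host side by side, three times, and keep the host that regularly gives more colonies.
6. Confirm at least three clones of each plasmid by PCR.
7. Grow them with identical salinity and methane supply, since salt strongly affects ectoine accumulation. Harvest at the same growth phase and report ectoine per gram of dry biomass, treating each clone as one replicate.

Keep BL21 for the expression check, and make the midiprep from TOP10F.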